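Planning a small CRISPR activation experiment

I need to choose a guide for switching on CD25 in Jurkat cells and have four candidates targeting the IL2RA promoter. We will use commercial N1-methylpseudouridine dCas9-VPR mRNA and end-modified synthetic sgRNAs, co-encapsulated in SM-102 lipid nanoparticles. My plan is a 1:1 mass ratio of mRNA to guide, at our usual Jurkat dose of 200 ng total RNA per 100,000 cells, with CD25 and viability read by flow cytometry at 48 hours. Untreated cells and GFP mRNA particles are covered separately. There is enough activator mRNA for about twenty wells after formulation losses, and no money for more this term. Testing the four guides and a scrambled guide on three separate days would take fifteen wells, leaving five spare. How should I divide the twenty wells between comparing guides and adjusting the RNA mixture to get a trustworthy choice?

A 1:1 mass ratio is already a large excess of guide. The dCas9-VPR message is roughly 6,000 nucleotides and an sgRNA about 100, so you are supplying around sixty guides per mRNA. Some will decay while waiting for the protein to be translated, which would be a real worry with unmodified guides. Yours are end-protected, and loading into dCas9 protects them further. The ratio may not be optimal, but I would expect it to work.

Could delivery favour one candidate? The four guides have essentially the same length and chemistry, so they should package similarly. Individual particles will differ in cargo, and some may contain no mRNA, but a transfected cell generally takes up many, so it should receive both components. Cells that take up little will dilute the signal for every guide, and flow lets you see responders separately from that negative population. Toxicity could mislead you if the most heavily loaded cells died before staining, but this is your usual Jurkat dose and you are already reading viability.

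Timing looks reasonable too. The mRNA will be fading by 48 hours, but surface CD25 lags behind transcription and should still be present. Resting Jurkats express little of it, and the scrambled guide will reveal any induction caused by the particles or the activator itself.

That leaves guide position and sequence as the likeliest sources of large differences. Changing the ratio would probably move all four responses up or down without reversing a clear ranking. A few unreplicated ratio wells could hardly distinguish a modest improvement from daily variation, and taking more would weaken the comparison you need. If two guides finish too close to separate, either will do.

I am fairly confident your plan is right as it stands. Use fifteen wells for the four guides and scrambled control on three days, all at 1:1, and spend none on the ratio. Choose the guide that consistently gives the highest percentage of live CD25-positive cells. The remaining five wells are exactly one full repeat if a day fails.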